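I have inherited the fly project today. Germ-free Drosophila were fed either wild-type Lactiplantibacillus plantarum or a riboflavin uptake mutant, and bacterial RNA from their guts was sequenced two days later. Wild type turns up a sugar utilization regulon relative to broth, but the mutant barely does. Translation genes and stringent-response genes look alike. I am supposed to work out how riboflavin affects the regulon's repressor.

What would I see if the mutant were alive but doing nothing? It would lack exactly the genes that wild type turns up. I want to take comfort from the translation and stringent-response transcripts, but their share of the reads cannot tell me whether anything is being made.

So I need to request a new, irrelevant protein inside the gut. I will put an inducible fluorescent reporter into both strains, validate it in broth, and feed inducer or vehicle to separate flies just after colonization and on day two. I will use the briefest feeding that gives a clear wild-type signal.

My readout per replicate will be cells above the vehicle cutoff divided by all counterstained bacteria, compared with wild type of the same age. I also need colony counts to distinguish silence from death.

If viable mutants answer the first pulse but miss the second, while wild type answers both, I will call them quiescent. If they answer both, the repressor and gut location deserve attention. I know of support only from one species in macrophages, so I will keep both outcomes open.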